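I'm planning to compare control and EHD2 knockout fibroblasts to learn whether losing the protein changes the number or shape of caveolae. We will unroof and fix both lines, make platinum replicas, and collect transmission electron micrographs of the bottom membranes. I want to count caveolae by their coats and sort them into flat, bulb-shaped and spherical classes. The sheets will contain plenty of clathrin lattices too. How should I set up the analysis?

Write down structural criteria for a caveola and for each curvature class, then apply them with the genotypes hidden. Consistent classification matters most here, especially for flat caveolae, which are the easiest to overlook. Use the striped caveolar coat to distinguish them from polygonal clathrin lattices.

Clathrin staining and a chance-overlap comparison become useful when someone assigns a protein to caveolae because its fluorescence coincides with some caveolin1 spots. In fibroblast STED images, even a protein that mainly occupies clathrin sites can do that. Your measurement identifies each object directly by its structure and assigns no fluorescent signal to anything, so those controls have nothing to test.

Choose fields by a fixed sampling rule, measure the intact membrane area, and calculate caveolae per square micrometer. For each cell, also calculate the fraction in each shape class. Sample several cells from each independent preparation, and avoid treating individual caveolae as independent replicates. Proceed with the replicas as planned, and compare density and shape between the two lines.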